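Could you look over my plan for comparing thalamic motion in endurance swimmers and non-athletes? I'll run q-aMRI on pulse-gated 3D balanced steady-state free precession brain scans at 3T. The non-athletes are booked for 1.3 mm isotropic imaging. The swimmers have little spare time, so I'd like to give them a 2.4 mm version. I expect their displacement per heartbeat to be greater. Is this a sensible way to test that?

Give the swimmers the 1.3 mm scan too. Your shortcut could manufacture the result you expect, because on these images q-aMRI reports more motion, rather than less, when voxels are larger than about 1.8 mm. Bringing both groups to the same matrix and physical smoothing afterwards will not make them comparable.

If 1.3 mm takes too long, pick one isotropic size from 1.2 to 1.8 mm for both groups before anyone is scanned. Process everyone identically, compare apparent thalamic displacement, and drop the 2.4 mm version from the study.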